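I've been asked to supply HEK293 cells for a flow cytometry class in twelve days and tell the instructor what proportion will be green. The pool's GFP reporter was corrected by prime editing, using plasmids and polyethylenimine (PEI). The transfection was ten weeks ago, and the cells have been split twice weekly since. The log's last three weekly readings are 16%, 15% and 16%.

My instinct is to carry the current value forward, since daughter cells inherit the correction. Is there any reason not to?

There would be if this were a 72-hour reading. Freshly edited cells tend to lose ground after PEI, probably because they bear the brunt of its toxicity. In that case I'd forecast a drop and separate delivery from fitness by mixing sorted, recovered populations. I might also want a gentler reagent or a selectable integrated editor, using CAG instead of CMV and checking expression before doubting the guide.

But these cells met PEI ten weeks ago. They have been through about twenty splits, so any death or lag from delivery is long over and already included in the numbers. The flat log agrees, and gives no hint of a growth penalty or ongoing silencing.

I'll therefore tell the instructor to expect about 16%, with no adjustment or extra experiments. I'll expand the pool as usual, keep plenty of cells at each split, and run my normal check while setting gates for the class.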